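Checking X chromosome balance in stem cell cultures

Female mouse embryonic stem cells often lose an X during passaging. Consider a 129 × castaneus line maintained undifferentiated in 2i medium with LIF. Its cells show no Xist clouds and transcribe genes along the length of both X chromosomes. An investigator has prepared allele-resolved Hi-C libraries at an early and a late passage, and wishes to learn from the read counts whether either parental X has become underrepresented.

Both X chromosomes in these cells are active, so ordinary coverage counting is appropriate. When one X is inactive, its intrachromosomal pairs can exaggerate its abundance, probably because it folds differently, and copy ratios should come from interchromosomal pairs alone. This culture has no inactive X to overcount, and discarding most of the pairs would only cost precision.

Take all deduplicated pairs with mapping quality of 30 or more at both ends, and tally the ends carrying strain variants by chromosome and strain. Examine the 129/castaneus ratio of each autosome and set aside obvious outliers, since trisomies are common in stem cells. Then calculate, for each passage:

X balance = (129 X ends / castaneus X ends) / (129 retained autosomal ends / castaneus retained autosomal ends).

Compare the result with individual autosomes scaled the same way. A value clearly below 1 suggests loss of the 129 X, and one clearly above 1 suggests loss of the castaneus X. Use X-paint FISH to distinguish loss from gain of the other homolog, or to detect equal losses of both.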